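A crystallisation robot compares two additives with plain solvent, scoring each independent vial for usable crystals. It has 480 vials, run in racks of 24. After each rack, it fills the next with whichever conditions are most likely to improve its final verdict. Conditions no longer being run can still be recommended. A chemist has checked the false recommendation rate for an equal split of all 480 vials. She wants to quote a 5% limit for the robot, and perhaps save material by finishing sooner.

**1. What would be wrong with quoting the equal-split error rate?**

It could understate how often the robot recommends a useless additive. Dropping conditions by expected loss can raise familywise error even with the same total and final rule. The likely reason, though untested, is that early luck gets frozen. An additive that looks convincingly good receives no more vials, so its estimate is never corrected. Abandoning an unlucky solvent control would likewise flatter both additives.

**2. What must her simulation reproduce?**

It must reproduce the robot's choices. Give each condition a Beta(1 + successes, 1 + failures) posterior. Each possible verdict names the set of additives beating solvent by her chosen margin. Let P be the highest posterior probability that any verdict is correct. For each permitted set of continuing conditions, average the updated P over the next rack's beta-binomial predicted outcomes and subtract the current P. Continue with the set giving the largest gain. If early stopping is allowed, stop when that gain is at most C/Q, the cost of a rack divided by the loss from a wrong verdict.

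**3. In what order should she calibrate?**

First, she confirms that a single-stage run of 480 vials meets both error and power targets, with false positive error to spare. Otherwise she revises the size or margin.

Next comes the crucial step. With dropping on, the total fixed and neither additive helping, she enlarges the first stage one rack at a time until at most 5% of runs recommend anything.

She then checks power with a useful additive, storing every stage's gain and best verdict in both scenarios. Only now does she replay those runs over a grid of C/Q, taking the largest value meeting both targets. Finally, she validates on fresh simulations, where 5,000 runs give a standard error of about 0.3 percentage points near 5%.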